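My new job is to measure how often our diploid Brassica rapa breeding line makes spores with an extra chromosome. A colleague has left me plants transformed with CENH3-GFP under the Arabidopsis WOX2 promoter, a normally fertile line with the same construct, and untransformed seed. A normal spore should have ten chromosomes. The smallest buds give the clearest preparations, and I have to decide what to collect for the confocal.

Before trusting a clear image, I need to know when a green dot means a centromere. In Arabidopsis, even wild-type meiocytes, tetrads and early spores usually have one autofluorescent dot, which persists to the mid-uninucleate stage. WOX2-driven signal arrives only in late uninucleate spores. If Brassica behaves similarly, my smallest buds could show a false dot and no real ones.

Results are mixed among labs even for Arabidopsis, and another species needs its own calibration. I'll therefore image buds of increasing age from the fertile reporter line and untransformed plants without changing the settings. I want the stage with no dot in the untransformed spores and distinct nuclear dots in the reporter.

My first candidate is the enlarged, vacuolate, late uninucleate spore, whose nucleus is still decondensed. Waiting longer risks mitotic doublets and compact nuclei. I'll take whole-nucleus stacks of at least 100 spores in each of three replicates and compare the two lines' distributions. Once the window is verified, eleven dots would suggest a gain. Nine could simply mean that two centromeres have merged.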